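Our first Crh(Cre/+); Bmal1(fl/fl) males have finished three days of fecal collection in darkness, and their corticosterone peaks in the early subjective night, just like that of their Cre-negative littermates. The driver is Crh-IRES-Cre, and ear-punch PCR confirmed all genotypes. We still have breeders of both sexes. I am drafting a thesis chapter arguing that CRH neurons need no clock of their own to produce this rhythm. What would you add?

Hold that conclusion, because one Cre copy can leave BMAL1 in paraventricular CRH neurons and the rhythm intact. Intercross your Crh(Cre/+); Bmal1(fl/fl) breeders and select the quarter of pups that are Cre/Cre, genotyping both wild-type and knock-in Crh alleles. Address insertion side effects by raising Crh(Cre/Cre); Bmal1(+/+) controls, which must be normal for the comparison to hold. Findings differ across laboratories, so co-stain CRH and BMAL1 in floxed animals with one and two copies. Once you have confirmed protein loss, repeat the collection with the homozygotes and controls.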